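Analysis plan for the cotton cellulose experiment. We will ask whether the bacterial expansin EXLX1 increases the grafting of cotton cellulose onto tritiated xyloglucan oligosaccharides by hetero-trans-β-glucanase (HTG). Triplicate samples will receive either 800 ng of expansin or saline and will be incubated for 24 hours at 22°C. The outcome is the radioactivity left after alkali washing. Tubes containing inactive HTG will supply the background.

These counts arise from HTG's own activity and any enhancement by expansin, which depend differently on pH. Enhancement is typically largest at 4.5, intermediate at 6–6.8 and insignificant at 5.5, the enzyme's optimum. Testing only there risks a false negative.

Because that pattern is thinly documented, a pilot will cover all four values. We will compute the background-subtracted expansin-to-saline ratio and fix the main experiment at the pH where it is reproducibly greatest. All reactions will contain bovine serum albumin, and we will credit expansin only if the enhancement withstands additional albumin.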